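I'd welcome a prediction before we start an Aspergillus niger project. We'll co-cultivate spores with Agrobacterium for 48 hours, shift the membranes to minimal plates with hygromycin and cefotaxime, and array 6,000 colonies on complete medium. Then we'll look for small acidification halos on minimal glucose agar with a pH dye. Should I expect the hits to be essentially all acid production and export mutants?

Your only evidence that these strains can live on minimal medium will come from a plate they share with other cells. Leaving an input out proves little when another part of the system can replace it. Structure prediction offers an analogy: a receptor modelled without its partner can end up with its own tail in the partner's place, probably making it look activated unaided.

Your stand-ins would be untransformed hyphae and bacteria, which might leak nutrients even while inhibited. A mutant dependent on them would persist on complete medium, then make a tiny halo simply because it starves. You would overcount acid genes.

So allow for auxotrophs among the hits. Minimal selection in Fusarium can recover strains that cannot manage on that medium alone, possibly through such feeding. For your fungus this is a suspicion, but a halo screen would concentrate even rare cases. Take each hit through a single spore on complete medium and check for bacteria. Spot matched numbers of washed spores, widely spaced, on complete, drug-free minimal and indicator agar, with the parent. After a week, retest those that thrive only on complete medium with amino acids, vitamins and nucleobases, looking for recovery of both colony and halo.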